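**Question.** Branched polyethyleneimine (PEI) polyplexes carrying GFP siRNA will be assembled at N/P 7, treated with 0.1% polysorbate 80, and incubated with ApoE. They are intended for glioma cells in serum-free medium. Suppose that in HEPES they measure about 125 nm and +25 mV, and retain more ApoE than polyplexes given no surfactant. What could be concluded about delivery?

**Model answer.** All the observations precede the outcome of interest. Because subsequent steps can fail without disturbing earlier indicators, such evidence tends to exaggerate performance. A drug dried with cellulose, for instance, can pass solubility tests yet release slowly, probably because the insoluble matrix holds it back.

Here the indicators are size, charge and coating, and the unexamined step is uptake, so claiming better delivery would be unjustified. In fact, this precoat reduces PEI polyplex uptake to that of free siRNA despite the extra ApoE, possibly through breakup in medium.

Omit polysorbate, since lowering its concentration destabilises the particles. Add ApoE directly at 12.5 µg/mL for one hour, then measure uptake and knockdown against uncoated polyplexes. Expect only about 15% more uptake, perhaps without useful knockdown. For a larger gain, use a hydrophobic polymer.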